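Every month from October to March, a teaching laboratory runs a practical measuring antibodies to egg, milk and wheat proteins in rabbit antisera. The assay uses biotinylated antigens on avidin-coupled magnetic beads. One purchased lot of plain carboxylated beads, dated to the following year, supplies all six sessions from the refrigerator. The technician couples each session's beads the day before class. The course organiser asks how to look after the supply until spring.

Keep the stock refrigerated and away from light, as the manufacturer directs, and continue coupling before each class.

**When does refrigeration cause trouble in such assays?**

Trouble arises when beads already carrying antigen sit at 4°C for weeks or months. Less stable proteins, notably biotinylated ones on avidin, can then give stronger or weaker signals. A coupled batch needed for that long is best frozen immediately at −80°C in single-use portions.

**Does that apply to this course?**

It does not, because the beads stored all winter have no protein attached. Those that receive antigen wait only one night. The supplier's storage instructions and expiry date govern the stock, and there is no reason to freeze it.

**What should the technician do each month?**

The technician should resuspend the stock and withdraw enough for about 500 beads per region per well, plus allowances for coupling losses and pipetting. After coupling, loading and blocking, the beads stay overnight in storage buffer at 4°C. The class then runs them with the usual blanks and freshly thawed control serum.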